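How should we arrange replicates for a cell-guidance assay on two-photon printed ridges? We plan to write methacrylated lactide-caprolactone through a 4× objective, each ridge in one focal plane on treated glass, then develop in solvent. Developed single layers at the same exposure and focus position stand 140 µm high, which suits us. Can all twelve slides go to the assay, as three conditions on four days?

Best answer: Carrying a single-layer measurement over to a finished part is risky when that part contains joints. Stacks of this resin can fail in the solvent despite overlapping, probably because only the voxel cores cure well. They need about fivefold closer spacing than one layer implies, regardless of added power, so some slides would normally go to multilayer tests.

But your ridges are written in one plane. They have no layer spacing and no joints between layers, and your measurement already describes what survives development.

Use the 140 µm figure and assign all twelve slides, with one of each condition on each day.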